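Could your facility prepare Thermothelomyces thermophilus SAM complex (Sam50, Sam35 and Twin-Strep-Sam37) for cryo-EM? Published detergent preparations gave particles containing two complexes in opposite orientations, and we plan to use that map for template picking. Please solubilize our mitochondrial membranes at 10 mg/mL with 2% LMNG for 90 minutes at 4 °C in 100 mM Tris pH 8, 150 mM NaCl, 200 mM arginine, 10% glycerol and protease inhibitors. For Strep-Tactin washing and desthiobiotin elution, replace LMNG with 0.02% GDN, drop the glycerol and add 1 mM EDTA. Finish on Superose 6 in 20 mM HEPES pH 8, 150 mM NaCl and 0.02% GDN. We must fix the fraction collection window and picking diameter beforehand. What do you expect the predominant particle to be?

The subunits and species match the preparation you describe, and LMNG followed by GDN is a mild treatment, so the easy prediction is the same particle with two oppositely oriented complexes. But every SAM complex in the outer membrane faces the same way, with Sam35 and Sam37 toward the cytosol. An inverted pair almost certainly forms after extraction, which makes its abundance a property of the purification.

If I followed this protocol faithfully and found few pairs, what would explain it? The 200 mM arginine stands out. It suppresses weak contacts between protein surfaces while usually sparing folded assemblies. Here it is present during solubilization and stays through washing and elution, covering both the release from the membrane and the crowding on the resin. Those are the stages when I would expect accidental pairing, so I take this explanation seriously.

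Arginine is absent from the Superose buffer, and pairs could form there or during concentration for grids. By then, though, each complex should sit in its own GDN belt, and the column dilutes the sample. I expect some pairing, but probably too little to dominate.

I am less worried about losing subunits, because their native interfaces should withstand this much arginine. EDTA has no obvious structural metal to remove, and dropping glycerol should matter little for a thermophile's complex in the cold. A single complex would be roughly 150 kDa of protein, perhaps 300 kDa with detergent. A window and template chosen for the pair could therefore discard or miscentre most of the useful particles.

My forecast is a single SAM complex with one copy of each subunit, at odds of about two to one. I would fix collection at 14.5 to 17.5 mL on a 24 mL Superose 6 column and pick with a template-free blob about 150 Å across. My one check would be reference-free 2D classification in a box large enough to reveal any pairs.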